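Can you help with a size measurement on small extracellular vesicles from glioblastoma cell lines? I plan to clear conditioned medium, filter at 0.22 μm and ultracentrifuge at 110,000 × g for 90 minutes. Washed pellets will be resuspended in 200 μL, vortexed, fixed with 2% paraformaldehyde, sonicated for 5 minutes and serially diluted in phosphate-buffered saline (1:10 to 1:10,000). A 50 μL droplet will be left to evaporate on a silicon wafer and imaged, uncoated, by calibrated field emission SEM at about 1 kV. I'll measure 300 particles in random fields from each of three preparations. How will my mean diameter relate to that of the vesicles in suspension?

The step that matters is evaporating PBS without a rinse. PBS contains roughly 10 mg of salt per mL, so each droplet leaves about 0.5 mg on the wafer. By comparison, even a billion 100 nm vesicles weigh only roughly 0.5 μg. Diluting in PBS makes this worse, because the vesicles decrease while the salt stays constant.

That much salt will form crystals and crusts that bury vesicles, along with small rounded deposits that uncoated SEM cannot reliably distinguish from them. Random fields and three preparations will simply reproduce the problem. Your mean will therefore have no dependable relationship to the diameter in suspension, and may largely describe salt.

Instead, let the fixed vesicles adsorb to a poly-L-lysine-treated wafer, rinse with ultrapure water, dehydrate and critical-point dry. Process a buffer-and-fixative blank alongside, and omit the sonication, which can fragment vesicles. Expect genuine vesicles prepared this way to measure somewhat small because of shrinkage. For their hydrated diameter, use cryo-EM, with particle tracking as a cross-check.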